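Dear student,

Whenever an outcome demands more than your measurement tests, the measurement can flatter it. Algae kept long in darkness may give a healthy fluorescence ratio while carrying out no detectable photosynthetic electron transport. The ratio describes the potential of the surviving machinery, without asking it to work under sustained light.

Chemists meet something similar when they heat broth to turn canadine into berberine. The starting compound vanishes well before the product finishes forming, probably because material waits in intermediate forms. Counting what has been consumed exaggerates what has been made.

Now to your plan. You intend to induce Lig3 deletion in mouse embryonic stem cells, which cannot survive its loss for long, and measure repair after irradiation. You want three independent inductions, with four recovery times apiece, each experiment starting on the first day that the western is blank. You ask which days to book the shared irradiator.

Your bookings depend on a band standing for ligation, much as fluorescence stood for photosynthesis and consumption for product. If it outlasts the activity, all three replicates will be late, and you could mistake the effects of dying for a repair defect.

In chicken DT40 cells, extract ligation can collapse by days 2 to 3, and apoptosis starts around day 4, yet the band persists. This is unexplained, and other labs' experience is mixed, so your cells need their own time course.

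Before booking, compare induced and control cultures daily for apoptosis and plasmid joining. Give 0.5 to 2 µg of whole-cell extract an hour at 25°C with 50 ng of cohesive-ended linear plasmid. LIG3 dominates that reaction in DT40, even though LIG1 and LIG4 repair breaks inside cells. Confirm this for mouse with ligase-deficient extracts. Then book two slots per induction between the loss of activity and the rise of apoptosis, whatever the blot shows.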